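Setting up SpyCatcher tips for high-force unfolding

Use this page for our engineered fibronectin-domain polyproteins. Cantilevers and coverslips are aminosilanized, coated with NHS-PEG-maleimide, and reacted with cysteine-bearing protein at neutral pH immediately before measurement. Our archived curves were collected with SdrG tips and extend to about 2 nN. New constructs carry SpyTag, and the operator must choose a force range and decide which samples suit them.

1. Record the history of both anchors. Fresh maleimide adducts are ring-closed and relatively weak, and one is enough to limit a tether.

2. Plan for a lower maximum than in the archive, using the same cantilevers. Repeated SdrG pulls probably strengthen anchors through force-driven ring hydrolysis, while SpyCatcher tethers break on first loading.

3. Measure the ceiling in a pilot, because support for the drop is thin and its size is unpredictable.

4. Assign the most stable samples to SdrG. Where covalent pickup is required, try maleimide-free anchors, mildly alkaline hydrolysis, or stretching below rupture first. Cover both ends and verify folding, as these fixes are unproven here.

5. Compare fingerprint-confirmed single tethers at equal loading rates (retraction speed times the final force-versus-piezo slope). Use medians and upper percentiles, because maxima grow with sampling.

6. Include a pre-hydrolyzed control of the same construct. Improvement implicates closed rings, while none suggests incomplete treatment or another weak link.

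7. Quote stability only up to forces actually reached, since higher loads went untested.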